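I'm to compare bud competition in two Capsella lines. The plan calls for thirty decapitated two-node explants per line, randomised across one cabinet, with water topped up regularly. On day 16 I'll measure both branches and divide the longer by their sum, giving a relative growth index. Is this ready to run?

Uneven lighting is the obvious worry, but randomisation covers that. What bothers me is starting a process and looking just once, much later. Early differences can be undone in the meantime. When dynamin, a trafficking protein, is blocked in the larval fly gut, fat piles up within hours, yet much has gone a day later, possibly because uptake fails too.

My early difference is one bud's lead. In some Arabidopsis lines, the dominant branch often stops and the suppressed bud catches up. If Capsella does this, which I can only suspect, I'd score near 0.5 and call strong competition weak.

Two long branches mean weak competition only if they grew together. So I'll measure daily and plot top against bottom length for each explant. A diagonal path means shared growth, while a run along one axis followed by a sharp turn means a handover. I'll count each pattern per line before interpreting the index.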